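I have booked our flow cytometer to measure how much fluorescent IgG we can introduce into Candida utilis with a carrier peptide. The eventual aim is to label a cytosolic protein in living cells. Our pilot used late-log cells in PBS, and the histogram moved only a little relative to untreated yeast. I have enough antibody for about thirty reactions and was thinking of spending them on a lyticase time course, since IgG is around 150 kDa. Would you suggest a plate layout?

Use those reactions to vary buffer and culture age. Xfect can bring antibody into intact C. utilis, and even β-galactosidase, at three times the mass, gains no evident advantage from wall removal. Lyticase would mainly leave you with cells that break more easily during handling.

1. Lay out two buffers, PBS and 10 mM MES at pH 6.0 without added salt, against two growth phases, early and mid-log. Run each combination with and without Xfect in triplicate. That uses 24 reactions. Add untreated cells to measure autofluorescence. If you must economize, keep the buffer comparison, since buffer matters most.
2. Grow the yeast in YPD, taking the early sample below an OD600 of 1. Dilute and regrow any culture that overshoots.
3. Wash each sample into its assigned buffer at approximately 4 × 10⁷ cells per mL.
4. Allow 4–5 µg of antibody per reaction to associate with Xfect at room temperature for 30 minutes.
5. Incubate with the cells for 60 minutes at 30°C in the dark, then wash with PBS. Cells destined for further growth should recover in YPD for 30 minutes at 30°C.
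6. Before acquisition, apply 1% trypsin in PBS for five minutes at 37°C and wash. A cytometer counts surface fluorescence along with internal fluorescence.
7. Gate on live single cells, and subtract the median of each antibody-only control from that of its partner with peptide. Check the free conjugate's brightness in both buffers too.
8. Inspect the best condition by confocal microscopy, because trypsin may leave some label at the rim.

I expect young cells in MES to come out ahead. For enzyme cargo, the advantage over standard PBS handling is around two- to threefold, but your plate must establish the figure for your antibody and strain. Finally, verify binding to the cytosolic target, since antibody trapped in endosomes also looks internal.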